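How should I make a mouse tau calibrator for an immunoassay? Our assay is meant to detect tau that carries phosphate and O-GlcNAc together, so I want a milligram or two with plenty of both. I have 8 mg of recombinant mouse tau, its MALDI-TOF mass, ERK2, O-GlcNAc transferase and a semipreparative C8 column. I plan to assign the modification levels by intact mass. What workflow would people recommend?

Enrich the glycosylated protein on C8 before it ever sees a kinase. The transferase leaves much of the tau poorly modified, and the column can sort that mixture only while phosphate is absent. Running ERK2 first buys a modest rise in glycosylation but forfeits the sorting, whereas running it last hardly alters the phosphate total.

Incubate roughly 0.8 mM tau with 10 µM transferase and 10 mM UDP-GlcNAc (pH 7.6, 31°C, three days). Heat to 75°C for 15 minutes, spin, and slice the C8 peak finely on a shallow acetonitrile gradient. For each slice, GlcNAc per molecule equals (measured mass − starting mass)/203 Da. Set the best aside. Exchange the others into ammonium bicarbonate, dry them, and repeat the reaction and chromatography.

Finally, treat the desalted best material at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Every extra 80 Da represents one phosphate.

Your calibrator will still be a mixture. Retention may also differ for your construct, so confirm with a small portion that sugar content changes across the peak.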